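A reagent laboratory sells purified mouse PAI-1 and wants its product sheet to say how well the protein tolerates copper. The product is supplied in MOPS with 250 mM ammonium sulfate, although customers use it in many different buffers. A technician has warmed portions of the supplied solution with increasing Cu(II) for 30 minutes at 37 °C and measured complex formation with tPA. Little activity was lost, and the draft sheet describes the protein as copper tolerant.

**1. Does the measurement justify that description?**

It supports tolerance only in the supplied formulation. Ammonium sulfate can protect PAI-1 against copper as well as against spontaneous latency. As a rough guide, the copper needed to halve activity falls from over 1000 µM to around 150 µM when the salt drops from 250 to 100 mM. Those estimates may not transfer to this mouse product, so masking has to be tested.

**2. Which test would settle it?**

Keep the product chilled as supplied. Immediately before adding copper, prepare 4 µM portions at 100 mM and at 250 mM ammonium sulfate, with matching MOPS and pH 7.4. Expose both to zero and 5–1000 µM pH-corrected CuSO₄ for the same half hour at 37 °C. Add equimolar tPA, and divide each background-subtracted complex signal by its own buffer's incubated copper-free control.

**3. What belongs on the sheet?**

Give each midpoint, or its lower bound, with the salt, time and temperature. If sensitivity appears at lower salt, advise cold storage as supplied and warn that dilution weakens copper tolerance.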